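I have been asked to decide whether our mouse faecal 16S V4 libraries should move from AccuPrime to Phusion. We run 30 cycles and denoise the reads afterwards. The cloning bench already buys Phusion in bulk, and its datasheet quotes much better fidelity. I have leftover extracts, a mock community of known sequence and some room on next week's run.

That datasheet describes base errors, which denoising mostly removes anyway. It cannot predict chimeras, which arise when incomplete strands prime on related templates and often escape detection software. Phusion could multiply them severalfold, though the evidence is limited enough that I should measure it here.

I will amplify the mock and extracts with both enzymes at 30 and 25 cycles. Mock reads at least three bases closer to a possible two-parent chimera than to any reference count as chimeric. Their percentage, alongside denoised errors and yield, will settle my choice.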